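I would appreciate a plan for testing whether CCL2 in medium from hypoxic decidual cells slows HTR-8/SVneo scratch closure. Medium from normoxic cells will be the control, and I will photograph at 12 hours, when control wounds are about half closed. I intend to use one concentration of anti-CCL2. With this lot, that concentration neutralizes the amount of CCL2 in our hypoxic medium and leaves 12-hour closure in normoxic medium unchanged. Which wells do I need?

Your single concentration is fine. Antibody dose becomes a concern when a block fails to rescue and also slows the control, as happens with too much anti-CXCL8 plus anti-CCL2 in Swan-71 scratches. Your dose neutralizes the target and leaves control closure alone, at a time when the wounds are open enough to show a change. There is thus no sign of either a lost baseline or a harmful side effect, and you need no dilution series.

Set up hypoxic and normoxic medium, each with no antibody, with anti-CCL2, and with an equal concentration of isotype. Preincubate for an hour, add the media to rinsed scratches, and photograph the same fields at 0 and 12 hours. Use replicate wells and repeat with independent batches of medium.

Compare the fraction closed with that in antibody-free normoxic medium. If anti-CCL2 restores closure and the isotype does not, conclude that CCL2 contributes. If the delay persists, accept that blocking CCL2 alone does not relieve it, and move on to other factors or combinations.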